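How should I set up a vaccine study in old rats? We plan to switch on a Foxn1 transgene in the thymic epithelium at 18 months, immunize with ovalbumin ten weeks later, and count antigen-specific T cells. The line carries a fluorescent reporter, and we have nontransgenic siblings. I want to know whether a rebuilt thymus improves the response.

**Best answer:** First find out how many rats actually rebuild it. In aging mice given a pulse of β5t-driven Myc, only about a third do, and the others show similar reporter labeling, so pooling transgenics dilutes the benefit. Treat that as a risk in your line.

In an unimmunized pilot, measure thymic volume by ultrasound and calibrate it against cell counts. If nearly all regrow, compare genotypes. If sizes split, divide the responders you need by the fraction responding and induce that many. Scan before immunizing, then analyze enlarged, unenlarged and control rats separately.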